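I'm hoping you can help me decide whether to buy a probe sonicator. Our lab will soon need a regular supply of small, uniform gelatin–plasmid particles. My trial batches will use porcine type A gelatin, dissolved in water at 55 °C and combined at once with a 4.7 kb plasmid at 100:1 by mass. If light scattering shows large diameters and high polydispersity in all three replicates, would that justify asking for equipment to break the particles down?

The usual first move would be to take three consistently coarse batches as proof that vortexing is inadequate and request the sonicator. Yet all three would share a step that makes them coarse. In water at 100:1, adding plasmid to type A gelatin at 55 °C produces much more variable particles, at over double the size obtained by mixing at 37 °C or room temperature. Your purchase would rest on a problem that a short wait avoids, and probe sonication can also shear plasmid DNA.

Here is how I would make the trial batches.

1. Dissolve the gelatin at 55 °C with no DNA present.
2. Cool it to 37 °C, checking the liquid itself, and bring the plasmid to 37 °C too.
3. Combine them at 100:1 and vortex on the highest setting for 1 minute.
4. Give each replicate the same time at 25 °C, then measure diameter and polydispersity.

Expect substantially smaller, more uniform particles from the vortexer you already own. Leave the sonicator off the request, and write mixing at 37 °C into the supply protocol.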